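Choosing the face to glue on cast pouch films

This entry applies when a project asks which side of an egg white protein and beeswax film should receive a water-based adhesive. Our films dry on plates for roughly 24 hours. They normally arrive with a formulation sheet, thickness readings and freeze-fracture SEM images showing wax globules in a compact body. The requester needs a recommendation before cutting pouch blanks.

Locate the wax before recommending a face, because surface wax can impair wetting and bonding. The supplied images mainly show fracture texture and can look unlayered even when both faces are enriched. Steps 3 and 4 matter most.

1. Prepare a matching batch with Sudan III added to the wax before emulsification, plus a batch without wax. Keep the plates and drying conditions unchanged, since the result must represent the real film. Mark the air side before peeling.

2. Keep a vial of dyed emulsion at the drying temperature for at least 24 hours. A colored cap warns of separation, but does not show that the plate side will be clean.

3. View cross-sections at about 200× with differential interference contrast. Dye reveals wax-rich bands that relief cannot distinguish. Check both edges, because the underside may carry as much wax as the top or more. Use the wax-free film to identify optical fringes.

4. Mount pieces with each face upward and image them by SEM at 1000–2500×. Look for porous crusts or unevenly coated protein particles. Visit several fields, since one bare patch can mislead.

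5. Compare each face's contact angle and gloss, and the film's water vapor permeability, with the control. These only support the microscopy, because they also respond to roughness and lipid chemistry.

6. Classify the film. Bands with interior globules mean it is partly stratified. Dye across the thickness, with consistent surface findings, means it is dispersed. The basis for expecting layers is thin, and fine droplets, emulsifiers or quicker drying may prevent them, so assess each formulation.

7. Recommend the face with less wax, or either if both are clear, and confirm with a peel test on undyed film. If both are coated, turning the film over is unlikely to help. Try another adhesive, or change the process and repeat these checks.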